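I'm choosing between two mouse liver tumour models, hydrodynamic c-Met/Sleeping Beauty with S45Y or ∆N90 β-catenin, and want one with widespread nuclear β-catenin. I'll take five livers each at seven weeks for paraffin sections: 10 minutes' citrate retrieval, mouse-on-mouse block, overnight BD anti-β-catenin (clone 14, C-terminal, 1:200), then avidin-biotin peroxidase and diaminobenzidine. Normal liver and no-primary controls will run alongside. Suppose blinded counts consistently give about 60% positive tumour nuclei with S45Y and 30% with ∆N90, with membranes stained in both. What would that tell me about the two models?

My first question is whether the antibody sees both mutants equally. S45Y and the ∆N90 deletion both alter the N-terminus, while clone 14 binds the C-terminal region, which they share intact. Could binding partners hide that epitope in nuclei? To halve the count, masking would have to survive heat retrieval and affect mainly nuclear ∆N90. I see little reason to expect that, especially as this antibody readily detects nuclear β-catenin in paraffin sections. Membrane staining shows that the procedure worked in both, although endogenous protein contributes to it.

I also wonder about liver biotin and endogenous mouse immunoglobulin. These mainly give cytoplasmic or vascular background, which the no-primary controls would expose, and are unlikely to create a consistent twofold nuclear difference.

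I would therefore take the result at face value: at seven weeks, the S45Y model has detectable nuclear β-catenin in about twice as large a fraction of tumour cells, and it is the one I would choose. That does not establish twice the Wnt signalling, since ∆N90 can drive transcription at nuclear levels too low to score, but it answers your question about widespread nuclear protein.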